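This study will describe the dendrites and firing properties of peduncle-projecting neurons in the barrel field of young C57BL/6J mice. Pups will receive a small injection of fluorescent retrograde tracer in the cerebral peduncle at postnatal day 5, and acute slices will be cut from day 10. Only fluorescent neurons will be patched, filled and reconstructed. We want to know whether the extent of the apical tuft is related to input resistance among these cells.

Subcortical tracing alone will be used to select cells.

Small peduncle injections mainly label neurons born on E13.5 and miss essentially all those born on E12.5. That becomes a problem when unlabeled neurons are called intra-telencephalic, especially in a comparison of birth order, because the earliest cells then receive an identity without evidence. Such a study calls for a callosal fill and an unclassified category. Here, every neuron in the analysis will contain peduncle tracer, which identifies it as extra-telencephalic, and nothing will be inferred about its unlabeled neighbors. A second tracer is therefore unnecessary.

The work will proceed as follows.

1. We will inject 27.6 nl of tracer into the peduncle on the side to be recorded.
2. When slices are prepared, we will keep and section the tissue containing the injection site. Animals with misplaced injections will be excluded before their recordings are analyzed.
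3. We will locate the barrel field and photograph the fluorescence in each target soma before patching it with a pipette containing biocytin.
4. We will record resting potential and responses to current steps. Input resistance will be the steady voltage change divided by the injected current for small hyperpolarizing steps. Limits on access resistance will be fixed in advance.
5. We will fix the slices, reveal the filled cells and match each to its photograph. Cells with a severed apical dendrite will be left out of the tuft analysis.
6. A person blind to the physiology will reconstruct each neuron and measure total tuft length, tuft width and soma depth.
7. We will regress input resistance on tuft length, with age and soma depth as covariates and animal as a random effect, and report the slope with its confidence interval.

The findings will be stated as applying to neurons labeled from the peduncle. We will go ahead with the single injection and treat those neurons as positively identified extra-telencephalic cells.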